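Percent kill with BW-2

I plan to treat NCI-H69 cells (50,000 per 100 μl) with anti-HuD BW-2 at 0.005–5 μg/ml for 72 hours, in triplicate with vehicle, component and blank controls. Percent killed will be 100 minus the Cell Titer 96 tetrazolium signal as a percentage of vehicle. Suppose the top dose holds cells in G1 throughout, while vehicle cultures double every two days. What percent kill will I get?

If the top dose only holds cells in G1 and none die, the obvious expectation is 0% kill. That would require the vehicle wells to finish with the same signal as the arrested wells.

However, tetrazolium reduction measures the total metabolic activity in a well, and the vehicle cells keep dividing. Over 72 hours they complete 1.5 doublings, rising from 50,000 to about 141,000, while the arrested wells stay at 50,000. With similar activity per cell and a linear assay, the treated signal is about 35% of vehicle. Slower metabolism in arrested cells would lower that figure, whereas cell enlargement or saturation of the vehicle signal would raise it. Your component and blank controls cannot separate arrest from death. Add a time-zero plate to compare with the starting signal, and measure death directly with a membrane-impermeant dye or annexin V.

You will therefore calculate roughly 65% “kill” even if every cell survives. Report it as a reduction in metabolic signal relative to vehicle unless you also demonstrate death.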